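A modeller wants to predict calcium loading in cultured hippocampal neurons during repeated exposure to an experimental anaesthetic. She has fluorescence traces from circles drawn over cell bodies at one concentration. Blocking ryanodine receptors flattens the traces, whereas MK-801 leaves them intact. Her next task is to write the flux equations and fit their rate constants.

Write mean cellular fluorescence change as ΔF = wΔF(soma) + (1 − w)ΔF(neurites), where w is the somatic area fraction. Her circles sample only the first term. Somata are rich in stores, while NMDA receptors concentrate on dendrites, so both blocker results can hold despite substantial influx.

She therefore needs neurite and whole-field traces at several concentrations. Because the dendritic explanation is inferred and fluorescence is not flux, she must also measure ⁴⁵Ca uptake. If (drug with MK-801 − MK-801 alone) falls below (drug − vehicle), her equations need NMDA receptor entry.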